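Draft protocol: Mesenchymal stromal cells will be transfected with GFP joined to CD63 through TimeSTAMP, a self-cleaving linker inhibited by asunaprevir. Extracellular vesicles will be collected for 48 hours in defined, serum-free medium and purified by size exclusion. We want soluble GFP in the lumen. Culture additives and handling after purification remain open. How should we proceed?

Comments: Bovine vesicles would be the usual objection, but your medium excludes them.

A controllable linker invites you to package first and cut later. However, being able to stop a reaction in cells doesn't establish that it will restart in isolated particles. HEK293-derived vesicles loaded with Cre under asunaprevir remain almost wholly uncleaved after washing and warming, for no established reason. Your cells and cargo are untested, but I suspect the drug would leave your GFP tethered. Untreated HEK293 cells do load free cargo, apparently because some sorting precedes cleavage.

1. Produce the main batch without asunaprevir, alongside one reference culture at 3 µM.
2. Use or freeze the vesicles straight after purification.
3. Blot equal particle numbers and choose by free GFP per particle, confirming its location by protease protection.
4. Compare aliquots after 0 and 24 hours at 37 °C. Unless they differ, treat cleavage as fixed.
5. If free GFP is scarce, try a DnaB mini-intein linker with C1A and S155D.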